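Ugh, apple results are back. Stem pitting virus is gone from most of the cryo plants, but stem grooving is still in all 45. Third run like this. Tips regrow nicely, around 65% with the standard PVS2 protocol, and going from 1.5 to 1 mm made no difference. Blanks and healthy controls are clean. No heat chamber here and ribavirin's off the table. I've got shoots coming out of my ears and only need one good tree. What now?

I'd lengthen the PVS2 step drastically and trade regrowth for a chance at one clean plant. Stem grooving gets much closer to the apical dome than stem pitting, so your protocol is probably protecting infected cells. Trimming to 1 mm mostly removes tissue that would have died anyway.

Pilot your current PVS2 time alongside roughly two, three and four times it, freezing about 20 tips each. Go longer if needed, then narrow down in 15 minute steps with larger batches until only about 3 to 5% form shoots. Extreme solution stress plus freezing may kill the last infected cells, whereas shortening or moderately extending exposure tends to cost shoots without clearing virus. Freeze at least 200 tips at that time, keep each survivor as its own line, and give stragglers twelve weeks, since they may come from the smallest surviving patches. Avoid shoots arising from callus, which risk being off-types.

It's a gamble, because this is unproven in apple and the virus can occupy the dome itself. If 30 or so survivors all test positive, stop adjusting PVS2. You could try 0.2 to 0.3 mm meristems from fresh regrowth, but the stronger fallback is mailing cultures to a lab that can give them four weeks at about 36°C days and 32°C nights before cryo. Check whether certified budwood of your cultivar already exists, too.

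Multiply any negative line, then repeat the RT-PCR after several months in pots and again after dormancy, because low titres can rebound. Use your lines already free of stem pitting as donors, so there's only one virus to beat.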